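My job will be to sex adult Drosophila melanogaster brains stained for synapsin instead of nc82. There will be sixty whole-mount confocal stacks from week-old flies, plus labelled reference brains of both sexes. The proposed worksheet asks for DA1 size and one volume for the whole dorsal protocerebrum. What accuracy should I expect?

That second entry rolls many structures into one number. Whatever stays the same will dominate it, and whatever changes will seem minor. I remember that a resistance gene can nearly stop an infected plant yellowing while its leaves still curl, so that an overall disease grade shows little protection.

My equivalent of the yellowing would be the narrow male-enlarged regions, lost in the surrounding neuropil. I would end up relying on DA1, making avoidable errors and blaming the brains for being too alike.

With nc82, those regions can be seen without registration, carry more signal than the glomeruli, and give trained observers close to 100%. Synapsin also marks neuropil, so I suspect they will show, but I can't claim that figure yet. I'll study the references at matched depths, taking the arch above the central complex, the ring around the peduncle and their lateral junction first, and the pars intercerebralis next. DA1 will be supporting evidence. Then I'll have a colleague code some references that I haven't seen, and quote the accuracy I reach on those.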